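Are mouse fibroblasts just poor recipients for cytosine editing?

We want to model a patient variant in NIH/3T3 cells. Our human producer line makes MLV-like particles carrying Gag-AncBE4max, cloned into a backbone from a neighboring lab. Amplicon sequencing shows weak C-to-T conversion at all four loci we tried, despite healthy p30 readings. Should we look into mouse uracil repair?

An editing percentage reflects how much enzyme arrived as well as what happened afterward. Healthy p30 readings cannot separate the two, because helper Gag-Pol makes particles even without cargo. If your fusion uses native MLV Gag codons, they can limit production of the whole protein, however well the editor expresses alone.

Test that before repair. Have the fusion's Gag segment synthesized with human-optimized codons, keeping its amino acids. Human is the right choice because your producer cells translate it, and the fibroblasts receive finished protein. Change nothing else, including the helper.

Prepare old and new particles side by side, and divide editor by p30, measuring each by ELISA. Run dose curves, then compare each locus at a matched dose. Expect roughly twice the cargo. Editing can improve severalfold at favorable sites, though usually by less, and the evidence covers few cell types.

If both measures rise, supply was holding you back. If cargo stays flat, check fusion expression and titrate fusion against helper. If only cargo rises, investigate uracil repair, along with guide loading, cargo release and deaminase activity.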